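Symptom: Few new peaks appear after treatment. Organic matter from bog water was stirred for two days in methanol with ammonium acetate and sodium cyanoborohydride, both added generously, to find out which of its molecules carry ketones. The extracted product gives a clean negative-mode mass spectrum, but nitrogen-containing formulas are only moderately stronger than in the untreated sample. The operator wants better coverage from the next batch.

Try less reagent before adding more. Labeling peaks at an intermediate dose, and a fivefold excess can halve the nitrogen-containing signal, mimicking an underdose. Calculate millimoles of sample oxygen as milligrams times oxygen mass fraction, divided by 16. Run 2/0.4, 10/2 and 50/10 equivalents of ammonium acetate/cyanoborohydride beside reagent-free controls. Keep the dose where nitrogen-containing signal and extracted nitrogen both peak. Evidence is limited and the cause unknown, so check each material. For more conversion, stir for a week, accepting lower carbon recovery. Acidify only in a fume hood, because hydrogen cyanide can evolve.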